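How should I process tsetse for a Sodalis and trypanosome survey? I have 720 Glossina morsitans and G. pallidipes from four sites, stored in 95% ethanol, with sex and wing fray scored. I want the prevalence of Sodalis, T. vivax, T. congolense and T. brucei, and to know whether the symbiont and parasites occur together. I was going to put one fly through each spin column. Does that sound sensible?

Put only the head and proboscis through the column. An abdomen can reportedly test positive for up to eight days after an infected meal, while the head is clear in 24 hours. Whole-fly extracts would therefore label some uninfected flies as infected.

You keep all four targets. Sodalis is detectable in heads, and T. brucei can reach several percent there, despite gland infections typically being below 1% by dissection.

Decapitate each fly with a new blade, freeze the tube in liquid nitrogen, crush, purify and elute in about 60 µL. Use ITS1 for trypanosomes and the chromosomal haemolysin gene for Sodalis. Verify negatives with a tsetse PCR, sequence some positives, and confirm apparent Sodalis absence by qPCR.

Then fit a logistic regression per trypanosome species on Sodalis, sex, age and a combined site-and-fly-species factor, since lumping populations can manufacture associations.

The clearance evidence is limited, so save the bodies and compare a subset. Abdomen-only positives could be residue or immature infections, and questions about midgut establishment or maturity need dissection.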